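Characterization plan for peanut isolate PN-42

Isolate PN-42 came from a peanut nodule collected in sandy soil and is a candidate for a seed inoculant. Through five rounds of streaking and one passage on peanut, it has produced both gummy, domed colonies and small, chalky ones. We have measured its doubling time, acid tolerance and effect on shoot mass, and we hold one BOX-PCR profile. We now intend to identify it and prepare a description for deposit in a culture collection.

The customary approach would accept streaking and plant passage as proof of purity and deposit PN-42 as one dimorphic strain. Its flaw is the assumption that each colony began as one cell. Different bacteria can travel together across a plate, probably in clumps, and occupy the same nodule even when one cannot nodulate. We will therefore handle PN-42 as a possible mixture.

1. We will obtain BOX-PCR profiles from at least three independent cultures. Substantial differences will point toward a mixture, while a single inconsistent band will carry little weight.

2. In the decisive step, we will place one colony in buffer with sodium deoxycholate and vortex it on the highest setting for five minutes. Experience with this treatment is slight, and it has no set concentration. We will try a range of dilute solutions plus a control without detergent, and select one that both types tolerate. Otherwise, the death of a partner could pass for success.

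3. We will spread serial dilutions and incubate them for at least seven days before picking several colonies of each kind. Fast growers appear in roughly two days, but bradyrhizobia take five or more.

4. We will subculture every line to verify that it keeps one appearance and one profile.

5. We will inoculate peanut seedlings with each line separately, leaving others uninoculated. Nodules from a pure line should yield only that type. Lines that form no nodules will be saved as possible companions.

6. We will identify the lines by 16S rRNA and housekeeping gene sequencing, and compare their profiles because two strains can share a species name. Any unexpected nodulator will be tested for nodC and nifH.

Lines that breed true and differ genetically will be deposited as co-isolated strains, each with new measurements of doubling time, acid tolerance and effect on shoot mass. If the types match genetically, and especially if both return after thorough dispersal, we will consider dimorphism. Meanwhile, our records will state that there are two colony types and that purity is unresolved.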